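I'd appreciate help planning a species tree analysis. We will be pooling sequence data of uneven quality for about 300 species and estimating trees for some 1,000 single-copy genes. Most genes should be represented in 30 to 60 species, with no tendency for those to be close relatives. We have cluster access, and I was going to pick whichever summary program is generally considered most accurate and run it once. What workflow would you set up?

Plan on three programs, because general rankings are a poor guide when each gene lacks 80–90% of the species.

Hybrid weighted ASTRAL would ordinarily be a strong pick. It surpasses unweighted ASTRAL-III on simulated noisy, highly discordant gene trees with random absences of 20–60%. At 80%, however, it comes in a little behind, and that change has no established explanation. ASTRAL-III has a weakness of its own on the sparsest real datasets, where it can lose a substantial share of branches, largely by never considering the right splits.

**Start with coverage.** For every gene, divide the number of absent species by 300, and look at where the remaining species sit taxonomically. Scattered gaps of about 80% or more, as you expect, call for the steps below. Treat that percentage as an approximate boundary.

**Prepare one input file.** Collect the gene trees as originally estimated. Don't pass them back through IQ-TREE to add supports for these runs, since doing so breaks up polytomies and may create spurious branches.

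**Estimate the tree three ways.** Give that file to Asteroid, to ASTRAL-III and to unweighted ASTER, which is the newer ASTRAL implementation. Save the quartet score from ASTRAL-III's log. If you end up unable to do all three, choose Asteroid.

**Compare the clades.** Complete agreement means that you can report the common tree without further runs.

**Follow up any disagreement.** Let ASTRAL-III search Asteroid's splits too, using its option for extra trees:

`java -jar astral.5.7.8.jar -i genes.tre -e asteroid.tre -o rerun.tre`

If this scores above the first run, the earlier search had excluded a better-scoring tree, and you should work from `rerun.tre`.

**Write it up.** Regardless of whether the score moved, show which relationships the methods share, and describe those on which they still differ as uncertain.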